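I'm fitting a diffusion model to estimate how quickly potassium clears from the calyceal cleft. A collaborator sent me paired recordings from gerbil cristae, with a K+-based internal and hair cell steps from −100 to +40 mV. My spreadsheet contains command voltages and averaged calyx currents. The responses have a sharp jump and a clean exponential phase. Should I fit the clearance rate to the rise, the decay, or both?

Traces like these arise when a hair cell releases K+ into the cleft, but also when its seal fails and the command drives K+ straight out of the pipette. Your model could fit either, and in the second case its rate would not describe synaptic clearance.

Before fitting, request the individual sweeps with the hair cell current, without leak subtraction. In each block, look for membrane capacity transients during small steps near −100 mV, and for nonlinear activation and tails during large ones. Divide holding voltage by holding current as well. Usable seals exceed roughly 100 MΩ, whereas 10 MΩ is nearly an open tip. Reject blocks that behave as a plain resistor.

Next, see whether the calyx jumps equally at onset and offset, and whether your exponential's time constant lies within about 10% of that from a +10 mV step to the calyx itself. Both point to artifact, although these cutoffs are only guides.

Then re-average the intact sweeps and fit rise and decay together, allowing several decay components. Without the presynaptic records, do not report a synaptic clearance rate.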